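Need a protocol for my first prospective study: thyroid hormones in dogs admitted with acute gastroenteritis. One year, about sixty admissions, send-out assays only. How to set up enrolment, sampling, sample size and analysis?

I'd run a cohort study with one primary question, such as whether admission total T4 correlates with illness severity. With ethics approval and owner consent, enrol consecutive adults with vomiting or diarrhoea for under seven days. Exclude known thyroid disease, major concurrent illness, sighthounds, and glucocorticoids, phenobarbital or sulphonamides within six weeks. Log exclusions, and score severity on a fixed scale such as the canine haemorrhagic diarrhoea severity index.

Collect 3 to 4 mL of blood before treatment, size permitting, and again after recovery, two to four weeks after discharge, so each dog is its own control. Book that visit at discharge. Separate serum within an hour, freeze two aliquots, ideally at -80°C, and ship on dry ice to one veterinary lab, with each dog's samples in the same run. Request total T4 and canine TSH, adding dialysis free T4 if affordable. Illness alone can lower that too, so judge thyroid status at the recheck. How often is uncertain and varies between labs, so ask yours for its figures in similarly sick dogs with low total T4, and report that subgroup separately.

Expect perhaps 45 enrolments and 35 rechecks. That gives about 80% power for a correlation of 0.4 or a paired change of half a standard deviation of the differences, and estimates prevalence within about 15 percentage points.

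Use Spearman correlation for severity, a paired t test for recovery (log transformed if skewed), and confidence intervals throughout. Decide beforehand how to handle results below the detection limit. Deaths will probably be too few to model, so use length of stay as an exploratory outcome.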